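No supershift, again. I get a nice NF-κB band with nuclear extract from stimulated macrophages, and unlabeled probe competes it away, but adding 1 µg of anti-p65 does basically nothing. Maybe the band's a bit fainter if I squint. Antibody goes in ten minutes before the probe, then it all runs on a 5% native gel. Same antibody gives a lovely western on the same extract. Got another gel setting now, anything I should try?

My best bet is that your antibody recognizes denatured p65 but binds the native complex poorly, which a western wouldn't reveal. Borrow a supershift-validated anti-p65 if you can, or one that works in ChIP or IP, ideally against the C-terminus.

Ten minutes may also be too short. For today's gel, preincubate extract with 1, 2 and 4 µg for an hour on ice, then add probe for 20 minutes at room temperature. Include no-antibody and 4 µg control IgG lanes, and use the least extract that gives a clear band.

Add one lane with probe first, then 2 µg of antibody for 30 to 60 minutes. Your slightly fainter band could mean the antibody blocks DNA binding, and clear loss relative to control IgG is evidence for p65 even without a supershift. Image the wells too, since large complexes can stick there.

The band could also be mostly p50 homodimer or a c-Rel complex, especially after long stimulation, so add anti-p50 and anti-c-Rel lanes if you have them.

If nothing moves, pull down with a biotinylated κB oligo, using a mutant oligo as the control, and blot for p65, where you know your antibody works.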